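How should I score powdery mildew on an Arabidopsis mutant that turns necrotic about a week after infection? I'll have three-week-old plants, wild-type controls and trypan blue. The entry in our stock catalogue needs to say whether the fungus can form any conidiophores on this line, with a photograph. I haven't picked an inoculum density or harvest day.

**Best answer:** A host that reacts so late raises the question of scoring too soon, since an unfinished response can be recorded as a missing one. Some purified proteins, for instance, are written off as unable to form droplets when they merely need overnight incubation. With mutants like yours, sparse day-five counts can miss reduced reproduction that shows at about 100 conidia/mm², counted per area on day seven.

That error matters when you ask how much the fungus reproduces. Your catalogue asks whether it can do so at all. Necrosis may well cut later output, but it can't change the fact that a conidiophore has formed.

Use the ordinary assay. Inoculate mutant and wild type together at about 1 conidium/mm², stain on day five, and examine isolated colonies. Confirm that the controls have sporulated, and photograph any mature conidiophores on the mutant.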